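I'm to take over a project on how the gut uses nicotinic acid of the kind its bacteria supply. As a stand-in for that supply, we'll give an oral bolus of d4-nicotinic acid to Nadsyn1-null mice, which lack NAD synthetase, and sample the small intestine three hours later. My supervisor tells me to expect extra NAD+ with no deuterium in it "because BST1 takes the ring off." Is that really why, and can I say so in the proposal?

I can state the unlabeled rise plainly, but BST1 is only a possible explanation. In vitro, it trades the base of nicotinic acid riboside (NAR) for free nicotinamide, quickly only when NAR is abundant. The product, nicotinamide riboside (NR), can reach NAD+ without the synthetase. Inside the mouse, a different enzyme might make that trade, or slower NAD+ consumption might enlarge the pool.

So I first need a readout that works under any of these, and deuterium alone would miss the gain. I'll run dosed and saline groups of nulls and wild types, and measure absolute NAD+ per milligram across M+0 to M+4, corrected for natural abundance. For each genotype, I'll subtract the saline mean from the dosed mean for unlabeled, labeled and total NAD+, with confidence intervals.

I'll also quantify NAR, NR and nicotinamide. If labeled NAR and unlabeled NR climb while nicotinamide stays unlabeled, that favors exchange. Otherwise I'll leave the route open.

The proposal will make total NAD+ gain the endpoint, and credit BST1 only if deleting it alongside Nadsyn1 abolishes that gain.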